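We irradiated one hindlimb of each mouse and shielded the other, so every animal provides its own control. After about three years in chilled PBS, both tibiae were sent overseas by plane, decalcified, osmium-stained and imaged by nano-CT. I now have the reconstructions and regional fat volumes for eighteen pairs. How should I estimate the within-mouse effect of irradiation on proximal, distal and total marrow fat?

First, inspect each tibia's cross-sections for a broken proximal cortex, without knowing which side was irradiated. Brighten the faint wall and look for a split accompanied by lost or extruding marrow. Nano-CT also reveals fine vascular canals, which do not count.

Prolonged storage followed by air travel has been linked to these ruptures, though only on thin evidence. Pairing cannot cancel the damage, because one leg may leak while its partner stays whole. A leaking irradiated bone can conceal a fat gain, and a leaking control can inflate it. Both may still stain well distally.

After scoring, tally ruptures by side. Compare broken and intact bones of the same sex and exposure in each region, expecting deficits in proximal and total fat only.

For those two outcomes, calculate irradiated minus shielded values using pairs in which both bones are intact, and report the mean difference with its confidence interval. Other pairs can contribute distally if that region is sound and your comparison shows no shift. State the number of pairs for each outcome and display the excluded bones separately.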